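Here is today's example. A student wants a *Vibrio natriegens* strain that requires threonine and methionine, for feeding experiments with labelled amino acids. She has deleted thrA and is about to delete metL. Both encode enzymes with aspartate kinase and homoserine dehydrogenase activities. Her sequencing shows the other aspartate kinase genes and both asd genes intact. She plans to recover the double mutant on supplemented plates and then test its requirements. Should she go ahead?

Remember when feeding a mutant lets you down in this species. If a deletion abolishes synthesis of diaminopimelate, the cell wall precursor, adding that compound doesn't appear to help, possibly because it isn't imported. In that case you supply a complementing gene before taking out the last copy.

Now look at what she is leaving behind. The other aspartate kinases and both Asd enzymes are there, so her cells will still make their own diaminopimelate. They lose the homoserine branch, leading to threonine and methionine, and those can be fed.

So yes, she should proceed, with no complementing plasmid. She deletes metL on salt-supplemented medium with threonine and methionine at 0.2 g/L each. She confirms the deletion by PCR from outside the homology arms and by sequencing, and cures the editing plasmid. Then she washes the cells and tests them in minimal medium with both amino acids, each alone, and neither. She should expect good growth only with both, and can then start her labelling.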